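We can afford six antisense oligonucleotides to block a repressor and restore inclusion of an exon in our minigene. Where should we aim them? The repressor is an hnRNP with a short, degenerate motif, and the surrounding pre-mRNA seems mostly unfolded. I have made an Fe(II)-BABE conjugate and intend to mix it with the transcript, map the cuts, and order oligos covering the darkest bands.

Probing with purified components is customary, but it lets a permissive binder cut at sites it might never occupy in nuclei. You could spend your oligos on those.

Improve the map first. Combine 0.1 µM RNA with 9% splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate, and test conjugate at both 0.9 and 1.2 µM. Nuclear proteins probably take up the marginal sites, an advantage that can exceed the cost in scavenged radicals. Allow 30–45 minutes at 30°C, cool, and treat for 10 minutes on ice with 5 mM fresh ascorbic acid and 0.025% H₂O₂. Include a series lacking extract, as the improvement has not been shown to be general.

Rank bands by their normalized ratio to mock-conjugated cysteine-free protein under the same conditions, since a dark band may just be a polymerase stop. Shortlist regions that repeatedly reach 2, and confirm that mutating the nearby motif removes the cuts. Then test those mutations in your minigene before ordering, because even a strong contact may be dispensable for repression.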